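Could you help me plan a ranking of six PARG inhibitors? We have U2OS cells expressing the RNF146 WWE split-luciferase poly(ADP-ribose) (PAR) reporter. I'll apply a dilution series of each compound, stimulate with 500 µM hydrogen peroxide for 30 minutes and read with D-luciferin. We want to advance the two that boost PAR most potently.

Change the stimulus first. Under your conditions, peroxide raises the signal across about 12.5–50 µM and suppresses it beyond, so 500 µM could understate the responses you want to rank.

Titrate peroxide twofold over 3–400 µM and fix one dose below the peak. At that dose, run every inhibitor series in both the sensor and a matched nonbinding R163A WWE line, normalizing each to its own vehicle. A sensor-only increase indicates PAR, while similar dimming in both should not be scored as less PAR. Advance the two compounds giving sensor-specific increases at the lowest concentrations.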